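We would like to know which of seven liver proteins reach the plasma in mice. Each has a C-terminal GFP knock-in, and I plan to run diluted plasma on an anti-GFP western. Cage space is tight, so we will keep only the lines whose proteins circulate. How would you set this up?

Most people would run one positive control and discard the blank lines. Yet in unenriched fly larval hemolymph, such blots miss very roughly half or more of known circulating proteins. The figure for mouse plasma is unsettled, so measure yours.

Blot several known plasma proteins, tagged like your candidates, beside untagged plasma, at your normal load and several-fold more. Count the missing bands. If nearly all appear at one load, use it and trust blanks more. If many don't, treat blanks as inconclusive and keep those lines until another assay decides.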